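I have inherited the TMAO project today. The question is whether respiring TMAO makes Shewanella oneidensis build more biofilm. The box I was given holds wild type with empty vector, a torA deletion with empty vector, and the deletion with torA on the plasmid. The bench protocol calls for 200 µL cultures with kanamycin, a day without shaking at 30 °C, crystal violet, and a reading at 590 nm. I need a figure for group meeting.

Where would TMAO help? Oxygen runs short at depth, so I should watch the bottom film. Yet the protocol also dissolves the collar of cells at the meniscus, and all three of my strains carry a vector that might swell it. I could lose a twofold effect that way and wrongly dismiss torA.

I therefore need the untransformed wild type and deletion from the freezer. That makes five strains, each with and without TMAO. I cannot predict what this backbone or kanamycin will do, and the untransformed pair will reveal any shift while testing the gene cleanly.

I will use detachable flat-bottom strips so that I can see the walls. Once they are stained and dry, I will take side and underside pictures and give collar and bottom their own scores. This has to precede the acetic acid, which erases the distinction.

I am choosing bottom staining, measured from evenly lit images, as my primary outcome now. The figure will show each strain's TMAO response for bottom, collar and total. If the collars prove faint, ordinary totals will do for later runs.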